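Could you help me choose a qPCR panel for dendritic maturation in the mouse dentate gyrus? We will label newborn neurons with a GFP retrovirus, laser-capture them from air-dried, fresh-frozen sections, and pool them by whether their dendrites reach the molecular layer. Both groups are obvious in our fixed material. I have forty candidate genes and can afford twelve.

Change the label before choosing genes, because you won't be able to form those pools. Soluble GFP vanishes from unfixed sections during air-drying, apparently by leakage. Sparsely express a direct multipass membrane fusion, such as ChR2-YFP, which still outlines dendrites after drying, ethanol and xylene. Confirm in one unfixed brain that both groups are recognizable, since such fine sorting is untested.

If you could group by days after injection instead, somata would suffice. In that case, first pilot your present virus, embedding tissue fresh and keeping sections frozen until rapid dehydration.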